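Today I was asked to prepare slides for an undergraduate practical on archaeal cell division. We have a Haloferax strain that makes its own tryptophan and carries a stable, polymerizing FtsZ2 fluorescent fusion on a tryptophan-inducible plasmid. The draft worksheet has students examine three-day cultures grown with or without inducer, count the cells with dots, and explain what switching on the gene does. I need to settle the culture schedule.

With that worksheet, the class could conclude that tryptophan does nothing. Old cultures leak enough of such a protein that dotted cells can be equally common on both slides. What should differ is the dots themselves: a handful of tiny ones without inducer, against one large one with around ten times the signal. I will have students count dots within cells and measure their width and brightness above background, with the camera locked below saturation.

I also don't want them drawing the brightest dot as the division machinery. Days of even gentle induction probably drive the fusion into aggregates. Regrowth should make the distinction visible, because leaked dots clear in around 12 hours while the big ones often outlast that. I will stagger dilutions to provide samples aged 0, 6, 12 and 18 hours. For the localization slide, I will add at most 0.25 mM tryptophan at dilution, and use less if big dots persist.

I am borrowing these expectations from a different fusion, so I will rehearse the schedule with FtsZ2 first.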